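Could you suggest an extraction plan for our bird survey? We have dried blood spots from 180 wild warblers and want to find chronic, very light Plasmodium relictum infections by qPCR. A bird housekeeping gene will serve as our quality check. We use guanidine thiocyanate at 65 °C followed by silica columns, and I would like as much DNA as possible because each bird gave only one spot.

Start with one hour of lysis and purify straight away. With sparse P. falciparum, overnight heating in this lysis chemistry can erase the parasite signal even as host DNA recovery rises. That is not established for avian parasites, but your bird gene could conceal a similar loss. Before extending lysis, compare both durations on at least three spots each from one weakly infected blood sample, with duplicate reactions. Choose by parasite Ct, estimating relative recovery as 2^(one-hour Ct − longer-lysis Ct). Include a weak positive spot in every batch, and distrust the negatives whenever it fails.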